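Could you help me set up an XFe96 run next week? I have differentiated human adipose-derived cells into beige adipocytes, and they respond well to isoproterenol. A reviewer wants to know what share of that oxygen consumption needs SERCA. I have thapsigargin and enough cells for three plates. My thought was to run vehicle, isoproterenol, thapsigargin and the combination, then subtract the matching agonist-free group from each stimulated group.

Build the run around a reading taken before any drug. Thapsigargin alone may raise respiration without adding to the isoproterenol peak. Your subtraction assumes that the effects add, so it could report inhibition between equally high peaks.

1. In medium with glucose and 2% fatty-acid-free albumin, measure the untreated rate, B.
2. Deliver 5 μM thapsigargin or vehicle from port A, and measure every six minutes for about an hour to get D.
3. Deliver 100 nM isoproterenol and follow it to the peak, P.
4. Finish with oligomycin to test ATP linkage, then antimycin A.

Give the reviewer the full traces and 1 − (P − B)drug / (P − B)vehicle, using group means. A reduced P − D alone does not establish dependence. You need P − B to fall in cells that remain healthy.

The evidence for this shift is limited to cultured mouse UCP1-knockout brown adipocytes, so check D − B in your cells. Reserve parallel wells for testing headroom with FCCP, and confirm with SERCA2 knockdown, since albumin may bind thapsigargin.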